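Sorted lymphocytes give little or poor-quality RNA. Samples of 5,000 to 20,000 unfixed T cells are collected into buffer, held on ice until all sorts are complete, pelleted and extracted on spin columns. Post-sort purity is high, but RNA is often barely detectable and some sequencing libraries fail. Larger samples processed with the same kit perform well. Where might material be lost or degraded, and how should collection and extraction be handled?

The likeliest loss is at pelleting, because a few thousand cells form an invisible pellet that is easily aspirated. Sort directly into lysis buffer instead.

1. Collect into 350 µL of RLT Plus with 1% β-mercaptoethanol in low-binding tubes. Keep the sorted volume below about a tenth of this, or increase the buffer and ethanol proportionally. With a 100 µm nozzle, 20,000 cells can add 60 µL or more. For larger volumes, use TRIzol LS at three parts to one of sample.
2. Vortex, spin briefly and freeze each tube on dry ice immediately, then store at −80°C. Waiting on ice lets damaged cells leak and degrade RNA.
3. Use a micro column kit and elute in 12 to 14 µL, since standard columns recover tiny inputs poorly.
4. Measure with a Bioanalyzer Pico chip or equivalent. Resting T cells contain roughly 1 pg of RNA each or less, so even good preparations will be too dilute for NanoDrop.

To locate the loss, compare 10,000 cells lysed directly, pelleted immediately, and pelleted after the usual wait, using housekeeping gene qPCR. If all three are poor, check stream alignment and column recovery.

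Use a low-input library method such as SMART-Seq. If extraction remains unreliable, sort a few hundred cells straight into that kit's lysis buffer and skip purification.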